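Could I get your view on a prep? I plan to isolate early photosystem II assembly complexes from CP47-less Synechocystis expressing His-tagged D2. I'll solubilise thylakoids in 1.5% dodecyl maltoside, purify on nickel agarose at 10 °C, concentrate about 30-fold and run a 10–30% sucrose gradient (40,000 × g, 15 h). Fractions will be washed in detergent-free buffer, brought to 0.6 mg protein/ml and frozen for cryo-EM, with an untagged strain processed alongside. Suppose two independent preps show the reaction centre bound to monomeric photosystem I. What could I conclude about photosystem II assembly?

The main question is when the two complexes met. Photosystem I is the dominant chlorophyll protein in these membranes, and some usually carries through a nickel purification. You then concentrate it about 30-fold with a small, incomplete reaction centre whose CP47 and CP43 binding surfaces are exposed and whose surrounding lipid has largely been removed. A weak affinity could be enough to pair them during concentration or the long spin. Washing without detergent may encourage this further, although dodecyl maltoside is removed only slowly. Such pairing could account for the whole observation, and complementary surfaces can give one reproducible geometry, so even a sharp map would not exclude it.

Your controls don't resolve this. The untagged strain tests whether photosystem I binds the resin by itself, but its eluate lacks the concentrated reaction centres needed for pairing. A second prep repeats the same opportunity.

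There is also the mutant to consider. Without CP47, normally transient reaction centres accumulate, so even an association present in the membrane could be a holding state or a dead end.

You could therefore conclude that reaction centres from this strain can form a reproducible complex with monomeric photosystem I under your conditions. You could not yet conclude that photosystem I takes part in assembly or protects the intermediate. I would mix tagged cells with isotope-labelled, untagged cells before breakage, then measure the label in photosystem I from the isolated complex. Labelling near the input ratio would indicate pairing or exchange in the extract, whereas essentially unlabelled photosystem I would support a pre-existing complex. Crosslinking before solubilisation and native gels of fresh, unconcentrated extract would help too. A role in assembly would then need evidence from cells that have CP47, ideally a pulse-chase showing D1 and D2 passing through this complex into mature photosystem II.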